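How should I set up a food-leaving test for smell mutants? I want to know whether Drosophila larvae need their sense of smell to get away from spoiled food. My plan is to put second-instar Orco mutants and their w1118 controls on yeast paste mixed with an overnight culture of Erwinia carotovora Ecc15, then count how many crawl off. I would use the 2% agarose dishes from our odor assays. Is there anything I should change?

Best answer: Agarose is the customary blank background, but here it would hide the behavior you want to dissect. Second-instar w1118 larvae stay on yeast containing live, stationary-phase Ecc15 when it sits on agarose or plain agar, yet quickly abandon the same food on LB or apple agar. With controls that stay put, you could learn nothing about smell. Probably the bacteria need nutrients from the plate to make their repellent cues.

Pour LB agar instead. Resuspend the pelleted culture in PBS at OD600 200, stir 100 µL into 0.5 g of yeast, and lay down 100 µL patches. Leave them for 30 minutes at room temperature before adding larvae, a wait that works but may not be essential. Give each genotype clean-yeast plates too.

Your controls should start leaving the bacteria within minutes, with over four in five gone by 2.5 hours, while staying on clean yeast. Once they do that on LB, go ahead and compare the mutants with them on the same batch of plates.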